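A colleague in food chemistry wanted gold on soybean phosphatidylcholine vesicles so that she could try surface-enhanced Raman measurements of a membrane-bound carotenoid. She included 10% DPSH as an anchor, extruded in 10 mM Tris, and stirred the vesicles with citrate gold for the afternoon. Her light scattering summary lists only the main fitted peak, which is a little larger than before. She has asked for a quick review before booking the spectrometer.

Remake the vesicles with a positive surface before exposing them to gold. Phosphatidylcholine has no net charge, but the phosphate on DPSH turns this membrane negative. Citrate particles are negative too, and with so little salt they are unlikely to get close enough to react with the anchors.

The larger fitted peak is weak evidence, since unbound mixtures can show it. Reopen the full output, where a reduced Z-average, higher polydispersity and a gold-sized population would indicate free particles.

Try soybean lipid, DOTAP and DPSH at 65:25:10 by mass. Those proportions are borrowed from DOPC vesicles, so check that the zeta potential actually becomes positive in Tris. Then add 100 µL of 3 mg/mL vesicles to 220 µL of stirring gold, about 12 nm and 1 mM in atoms, and allow two hours at room temperature. Adjust the ratio to the heaviest loading that stays dispersed.

Book the spectrometer once there is one narrow population, its Z-average has grown by around two particle diameters, and its zeta potential has become less positive.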